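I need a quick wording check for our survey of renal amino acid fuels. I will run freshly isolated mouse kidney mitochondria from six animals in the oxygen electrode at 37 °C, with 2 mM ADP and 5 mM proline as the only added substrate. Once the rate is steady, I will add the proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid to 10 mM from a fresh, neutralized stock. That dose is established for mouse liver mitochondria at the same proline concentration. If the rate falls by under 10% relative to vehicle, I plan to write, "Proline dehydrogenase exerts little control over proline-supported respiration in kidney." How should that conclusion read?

With proline as the only added fuel, all the respiration it supports begins at proline dehydrogenase, including any later oxidation of glutamate. If we removed 90% of that enzyme's activity and kept over 90% of the flux, the remaining enzyme would have to work about nine times harder. That is a lot of reserve to infer from a nearly unchanged trace.

So how much activity would we really remove? The inhibitor is competitive, and we have only a twofold excess over proline. If we take a proline Km of a few millimolar, halving the rate requires an inhibitor concentration of roughly three times its Ki. But the concentrations that count are in the matrix. The liver dose is encouraging because the enzyme is the same, yet it does not establish how much of either compound kidney mitochondria accumulate. Adding inhibitor after proline also leaves only minutes for entry before the chamber runs out of oxygen. Weak inhibition could therefore look exactly like weak control.

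We also need to consider how much of the rate belongs to proline. If endogenous fuels and electrode drift supplied half, a 16% fall in the proline component would appear as 8% overall. Substrate exhaustion is no concern, since 5 mM proline far exceeds the roughly 0.2 mM dissolved oxygen, and 2 mM ADP covers most of a trace. The fresh, neutralized stock deals with acidification and limits lactone hydrolysis. Six animals improve precision, but cannot tell us whether the inhibitor reached its target.

We should write, "Adding 10 mM S-5-oxo-2-tetrahydrofurancarboxylic acid lowered ADP-stimulated respiration of kidney mitochondria on 5 mM proline by less than 10% relative to vehicle. Inhibition of proline dehydrogenase was not verified in these mitochondria, so its control over respiration remains undetermined." Inadequate inhibition is an unproven risk, but I am confident this experiment alone cannot exclude it.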